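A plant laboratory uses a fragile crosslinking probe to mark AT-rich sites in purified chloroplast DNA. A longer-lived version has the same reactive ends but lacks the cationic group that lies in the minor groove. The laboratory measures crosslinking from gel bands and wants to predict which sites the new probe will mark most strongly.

Most people would shrink the old preference toward equality. However, at low exposure and similar reaction rates, yield follows binding, so ln(AT yield/GC yield) = S + A + P. Here S is the scaffold's preference, A the cation's attraction to AT, and P its penalty at GC. Removing the cation leaves S, which can be negative. The preference then reverses, and the old target may barely react.

Evidence for this is sparse, so measure crosslinked over total signal for both probes on matched AT and GC duplexes, below saturation in one buffer, and compare their rankings.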